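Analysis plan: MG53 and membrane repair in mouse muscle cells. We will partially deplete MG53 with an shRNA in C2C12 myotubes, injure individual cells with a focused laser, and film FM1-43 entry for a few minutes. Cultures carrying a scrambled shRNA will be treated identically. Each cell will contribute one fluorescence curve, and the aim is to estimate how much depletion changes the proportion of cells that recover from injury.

A tally of obvious dye failures could make the effect look too small. In an immortalized human myotube line with partial annexin-A6 knockdown, about half of short traces are unclassifiable, yet most wounded cells detach within an hour, while few wounded controls do. Findings vary between labs and are not established for MG53 or mouse cells, so we will test for this pattern in our cultures.

Targets and unwounded neighbors will be mapped on gridded glass in both groups. Starting from controls with and without calcium, we will define low plateaus as repaired, large continuing rises as unrepaired, and everything else as undetermined.

One hour after injury, every mapped cell will be scored as attached or missing, and those remaining will be stained for viability. Missing cells stay in the denominator. We will compare loss across independent experiments and ask whether unrepaired traces predict it, since detachment alone cannot prove failed resealing. A second shRNA will test specificity.

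If unwounded cells detach or dead cells stay attached, we will not rely on attachment. If traces are ambiguous and the excess loss requires wounding, we will report loss, viability and all three dye categories.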